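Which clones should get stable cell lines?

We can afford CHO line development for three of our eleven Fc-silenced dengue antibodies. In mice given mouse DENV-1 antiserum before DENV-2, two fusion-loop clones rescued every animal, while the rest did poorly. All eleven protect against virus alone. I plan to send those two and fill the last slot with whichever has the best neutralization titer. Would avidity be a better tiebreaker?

Neither is a good tiebreaker, because both track protection within an epitope class but poorly across classes. More importantly, your nine losers have only lost against mouse serum. A therapeutic seems to work partly by outcompeting the enhancing antibodies, and people make a different repertoire. Some of those clones could protect against human serum, so find out before paying for cell lines.

1. Get convalescent sera from several people whose single dengue infection was with a serotype other than DENV-2. Keep them separate.
2. Titrate each on FcγRIIA-bearing K562 cells to locate peak enhancement.
3. Incubate virus with that dilution for 30–45 minutes, then with candidate for about as long, using twofold dilutions from 2,000 ng/mL. Add cells and run flow cytometry at 48 hours.
4. Divide the percentage infected with serum plus candidate by the percentage with serum alone. Below roughly 0.5 at 1,000 ng/mL is promising, but this cutoff is too tentative to disqualify a clone.
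5. Pilot each serum in mice. Your mouse-serum dose will not carry over, and you may need several times more.
6. Give serum the day before sublethal challenge and treatment the day after. Run all eleven with each serum, alongside a nonbinding Fc-silenced antibody and a known protector. Include a nonimmune human serum group.
7. Confirm that the nonimmune and known-protector groups survive and that enhanced mice on the nonbinder reach humane endpoints. If culture and survival disagree for a serum, reset the cutoff.
8. Pick your three from the human-serum results, ideally across two or more donors. Your mouse-serum data can then break ties as a harsher test. The virus-only data just establish basic activity.

Support for this is limited, so watch whether your donors agree. Human serum might simply be easier to beat, and neither model is validated against patient outcomes. Passive transfer also resembles infant dengue more than secondary infection.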